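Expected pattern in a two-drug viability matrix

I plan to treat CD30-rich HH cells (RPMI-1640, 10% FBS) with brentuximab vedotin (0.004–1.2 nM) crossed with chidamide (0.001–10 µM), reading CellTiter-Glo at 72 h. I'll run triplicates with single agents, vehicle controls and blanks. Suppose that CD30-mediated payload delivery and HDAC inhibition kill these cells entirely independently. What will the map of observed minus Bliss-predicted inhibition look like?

Bliss rests on multiplying the probabilities of surviving two independent insults, so I first need to ask whether an antibody conjugate and an ATP readout fit that picture. The conjugate must bind, enter the cell and release MMAE, which delays killing, but its single-agent wells capture that delay over the same 72 h. Bliss needs no particular curve shape, so receptor saturation or an incomplete plateau does no harm. Chidamide could change CD30 expression or stop cells reaching mitosis, but those would be real interactions, which I have supposed absent.

Could the antibody protein itself make chidamide more inhibitory? At 1.2 nM, I am adding roughly 0.18 µg/mL to medium containing several milligrams of serum protein per millilitre. That is less than one part in ten thousand, far too little for a plausible bulk protein or drug-binding effect.

I also wonder whether ATP tracks survival well enough, since either drug can alter cell size and ATP content. Independent proportional changes would still multiply, so they would be included in the prediction. A substantial distortion would need something like overgrown vehicle wells or a saturated signal. HH cells grow in suspension and the assay lyses the whole well without washing, so I expect little trouble at a seeding density that keeps controls growing and within the linear range.

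I therefore expect an essentially flat map centred on zero. If one drug leaves 50% of the control signal and the other leaves 40%, the combination should leave 20%, matching the predicted 80% inhibition. I would see scattered positive and negative residuals of roughly a few percentage points, shrinking where killing is nearly complete. Error in a shared single-agent value may produce faint row or column stripes, but there should be no reproducible region of synergy or antagonism.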